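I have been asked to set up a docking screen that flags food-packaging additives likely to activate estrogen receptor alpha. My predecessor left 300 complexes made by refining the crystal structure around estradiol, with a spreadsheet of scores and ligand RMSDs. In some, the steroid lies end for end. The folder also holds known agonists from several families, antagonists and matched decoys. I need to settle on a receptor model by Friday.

Above all, I must benchmark a model from every distinct contact pattern, including the reversed steroids. Sorting by RMSD is tempting, but estradiol is deleted before screening. An odd pose may leave room for bisphenols, and a faithful one may leave a pocket that suits only steroids.

I will shortlist about 25 by equally weighted, normalized docking and protein-quality scores. Next I will fingerprint their interactions by residue and type, and cluster hierarchically by Jaccard distance (one minus shared contacts over contacts in either), starting at 0.6. Each cluster sends its top scorer forward, even a cluster of one.

Those pockets and the crystal each get all three compound sets, with the best of three docking runs retained. I will compare early recovery of agonists against decoys and against antagonists, then look at each family, since a gain confined to steroids would hardly help with additives.

Support for this comes from a few GPCRs, so for a nuclear receptor I need my own check on withheld agonists. If the crystal does best, I will use it.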